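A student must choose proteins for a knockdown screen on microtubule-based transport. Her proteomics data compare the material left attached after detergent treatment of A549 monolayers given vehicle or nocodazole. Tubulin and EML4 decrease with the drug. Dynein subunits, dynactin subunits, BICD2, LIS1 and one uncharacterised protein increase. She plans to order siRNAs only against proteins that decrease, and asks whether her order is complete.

Ordering from the decreases alone would omit dynein, the main motor for transport towards microtubule minus ends, along with its key partners.

**Why can a microtubule motor increase when its tracks are destroyed?**

The attached material includes nuclei, whose protein content also changes with treatment. Nocodazole drives dynein to the detergent-resistant nuclear envelope, apparently with dynactin, BICD2 and LIS1. The observed change is the gain on such structures minus the loss from microtubules, and here the gain is larger.

**How should she revise the order?**

She should compute normalised log2(nocodazole/vehicle) across replicates and retain two groups. Reproducible decreases suggest microtubule association. Reproducible increases suggest relocation, especially when shared across a complex, and do not exclude binding. The dynein machinery belongs in her screen.

**What should decide whether the uncharacterised protein joins it?**

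She should image it in both treatments, before and after extraction, checking the nuclear rim first and then the microtubules. Moving with dynein would justify inclusion, but an increase alone proves no partnership. She should stain dynein alongside it, because the response may vary between cell lines.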